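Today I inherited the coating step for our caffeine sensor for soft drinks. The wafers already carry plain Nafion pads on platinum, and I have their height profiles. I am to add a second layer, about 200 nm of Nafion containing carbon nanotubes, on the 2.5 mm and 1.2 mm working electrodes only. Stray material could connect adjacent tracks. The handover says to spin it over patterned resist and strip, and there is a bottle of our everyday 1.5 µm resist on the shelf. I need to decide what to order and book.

My first instinct is that 1.5 µm comfortably clears 200 nm. But what will the resist actually meet? It will meet a dispersion with roughly 0.3% solids by volume. Dry thickness divided by that fraction gives nearly 70 µm of liquid. A small nanotube loading will shift the estimate without changing its scale.

Our everyday resist would probably lie submerged for almost all of the drying, and I could end up peeling off one connected skin, pads included. I want walls that break the surface while the mixture is still mobile. That settles the main purchase, which is AZ 4620 for a 15–20 µm layer.

I will begin with a cleaved piece containing both pad sizes.

1. I will pattern the thick resist and check that the existing Nafion survives development.
2. I will dilute 5% Nafion with isopropanol, one part to five, for about 0.83%, and disperse our specified nanotube loading in it. Thick resist has tolerated this dilution, though I will watch for alcohol attack.
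3. I will spin at 750–1000 rpm, keeping the time to 3–10 seconds.
4. I will book the convection oven for a bonding cure of 20 minutes at 120 °C. The plain recipe gives around 60–420 nm, so my target is reasonable.
5. I will find a solvent, soak and agitation that remove the baked resist while sparing both layers.
6. I will profile the pads themselves, subtract their earlier heights, look for rims and tally missing or bridged sites. Wells may keep more liquid than a flat surface, so dilution or speed may need adjusting.

Should material stretch over the walls, I will apply less before trying shallower wells.

I am relying on one laboratory's experience with millimetre-scale and larger devices. Thinner resist might work, but its lower limit is unknown, so I will start thick and inspect the test piece before committing wafers.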